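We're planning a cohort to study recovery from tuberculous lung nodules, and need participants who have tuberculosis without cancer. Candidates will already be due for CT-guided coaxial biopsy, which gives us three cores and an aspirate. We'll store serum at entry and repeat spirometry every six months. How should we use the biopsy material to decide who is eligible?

Your entry rule requires showing that something is absent, and you have two samples in which to look. An exclusion based on the best single test lets through everything that test misses. A less sensitive one can still stop some of those cases, so long as its failures fall elsewhere.

If you spend the whole aspirate proving tuberculosis, cores become your only screen for cancer, and they overlook it about an eighth of the time. A positive culture won't protect you, because the diseases occasionally coexist. You could enrol someone with a tumour and record its growth as poor recovery.

So examine the aspirate for cancer too. Although a cell block is the weaker test, retrospective evidence suggests that adding it cuts misses by about half. Nobody knows exactly why. Fix the cores, then draw the aspirate through the introducer just before removing it. Keep unfixed, sterile portions for both PCR and culture, and send the rest in formalin for the block, agreeing volumes with the laboratories first. Refer and exclude anyone with malignancy in either preparation, and keep investigating nodules that remain suspicious.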